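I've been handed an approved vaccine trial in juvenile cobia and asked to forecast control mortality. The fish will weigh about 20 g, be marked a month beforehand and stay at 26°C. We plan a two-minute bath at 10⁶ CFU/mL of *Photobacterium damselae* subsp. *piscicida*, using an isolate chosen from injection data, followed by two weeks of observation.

So the agent was judged with the body's covering bypassed, and must now cross it unaided. Responses tend to shrink when that happens, because only a fraction of the dose arrives. I'm reminded of gold-labeled antibodies, which find proteins on open cell surfaces but can miss those in dense matrix, probably through poor penetration.

Cobia skin and mucus could be such an obstacle. If so, most controls will live and we could overlook a good vaccine.

In intact yellowtail kingfish, brief baths produce low, scattered mortality even at 10⁷ CFU/mL, while a small tail cut makes it rise with dose. I suspect cobia will behave similarly, but can't promise a percentage, particularly as some species can be infected by longer baths.

I'll seek approval to pilot 10⁴–10⁷ CFU/mL with and without a 1–2 mm tail cut, made under anesthesia immediately beforehand. Marked kingfish can share tanks because uninjured ones rarely catch the infection; for cobia, I'll check using sterile-bath fish in shared and separate water. If only cut fish show a dose response, we'll cut every group and use the concentration giving 60–80% control mortality.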